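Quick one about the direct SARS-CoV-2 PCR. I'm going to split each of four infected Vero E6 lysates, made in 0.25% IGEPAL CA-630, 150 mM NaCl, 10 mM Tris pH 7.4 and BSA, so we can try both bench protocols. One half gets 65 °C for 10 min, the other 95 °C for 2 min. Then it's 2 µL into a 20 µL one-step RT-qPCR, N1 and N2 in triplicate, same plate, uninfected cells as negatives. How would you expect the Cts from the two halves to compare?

I'd expect the two halves to give very similar Cts, probably within about one cycle for both N1 and N2. All four infected lysates should be clearly positive with either treatment, and the uninfected cells should give no signal.

The detergent does most of the work of releasing the RNA. IGEPAL at 0.25% disrupts cell membranes and viral envelopes before you heat anything, so both halves start with the same pool of template. Either heating step then helps loosen the RNA from its proteins, and both carry the same amount of salt and detergent into the reaction, diluted tenfold to levels that one-step mixes generally tolerate.

The one thing I wondered about is whether 95 °C would fragment enough RNA to delay the Ct. Heat does cleave RNA, but rapid cleavage needs alkaline conditions or divalent ions such as magnesium. Your buffer is near neutral with no added magnesium, the cells contribute little, and the exposure is only two minutes. The N1 and N2 amplicons are also only about 70 bases long, so a break matters only if it falls within that short stretch. To lose even one cycle, you would have to cut half of all the targets, which means roughly one break every hundred bases. Neither treatment should come close to that. Even RNA broken into pieces a thousand bases long would lose only about 7% of its targets, or around 0.1 cycle, which is within ordinary replicate scatter.

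Average the triplicates and take the difference between halves for each lysate, keeping N1 and N2 separate. The lysates may differ from one another according to how heavily infected they were, but the pairing takes care of that. If the halves agree as expected, use whichever protocol fits your bench routine better.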